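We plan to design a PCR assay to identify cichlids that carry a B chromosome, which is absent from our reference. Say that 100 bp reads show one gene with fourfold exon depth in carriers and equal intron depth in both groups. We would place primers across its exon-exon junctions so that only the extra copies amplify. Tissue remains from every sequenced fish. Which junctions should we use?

A coverage profile arises when reads from all copies of a gene are assigned to whatever the reference offers. With two ordinary copies and n extra copies contributing aligned reads, the ratio of genome-scaled depths is R = (2 + n)/2. Thus n = 2R − 2, and your exons suggest six extra copies.

For the introns, R = 1 means only that no extra reads aligned there. Retrocopies produce that result, but duplicates that retain introns can produce it too. The depths therefore do not establish that your intended primer sites exist.

To find out, you need reads that run from one exon into whatever follows it. Sequence long reads from the same carriers and noncarriers. Align them with NGM-LR to compare intron coverage. That alignment can overlook true retrocopies, so run splice-aware GMAP separately to find exon joins, keeping both outputs because GMAP leaves most ordinary genomic reads unmapped.

If carriers show intron excess without joins, seek carrier-specific primer sites in the long reads. If they show direct joins that noncarriers lack, alone or alongside intron excess, put your primers across those joins.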